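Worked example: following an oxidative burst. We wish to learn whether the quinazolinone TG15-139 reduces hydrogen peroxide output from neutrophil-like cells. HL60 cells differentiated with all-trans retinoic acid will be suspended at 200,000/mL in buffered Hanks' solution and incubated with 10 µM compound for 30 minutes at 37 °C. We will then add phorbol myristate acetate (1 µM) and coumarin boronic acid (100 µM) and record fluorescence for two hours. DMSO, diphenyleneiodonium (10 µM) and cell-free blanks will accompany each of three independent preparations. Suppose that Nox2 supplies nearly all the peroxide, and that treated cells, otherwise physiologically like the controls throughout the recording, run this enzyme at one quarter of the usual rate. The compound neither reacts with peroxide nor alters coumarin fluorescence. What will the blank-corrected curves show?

Hydrogen peroxide slowly converts coumarin boronic acid to fluorescent 7-hydroxycoumarin. The product accumulates, so with probe in excess, the signal scales roughly with the peroxide supplied. Dying cells would also give less signal, but these treated cells remain physiologically like the controls throughout, so the difference reflects Nox2 activity.

After a short lag, the DMSO curve will climb, steepening as peroxide builds up and perhaps easing as the burst wanes. The TG15-139 curve will have a similar shape, with roughly one quarter of the slope and fluorescence gain at matching times. The diphenyleneiodonium curve will stay near baseline. The compound will therefore show about 75% inhibition of peroxide output.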